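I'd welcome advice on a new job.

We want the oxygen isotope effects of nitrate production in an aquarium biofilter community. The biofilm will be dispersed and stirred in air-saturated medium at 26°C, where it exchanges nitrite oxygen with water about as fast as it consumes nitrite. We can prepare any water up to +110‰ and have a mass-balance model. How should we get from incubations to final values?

Diffusion through biofilm often mutes isotope effects, but dispersing and stirring should take care of that.

I'd look instead at the two overlapping processes your model must separate. Whatever it leaves out of one gets credited to the other. Brain imagers meet this when they omit confidence from a regression, and its signal inflates the apparent response to an option's value.

For you, undescribed exchange could be booked as fractionation. That is probably why fitted effects in anammox move with the water's label. I only suspect it in your community, and can't predict the direction.

So check that the estimates are independent of the label before merging anything. Prepare triplicates at natural abundance, +25, +55 and +110‰. Give every bottle its own fit, and graph the results, including the combined nitrate term, against water δ¹⁸O. Pool if there's no slope, and otherwise report the range as model uncertainty.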